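Anyone checking a mouse stem-cell model of the blood-brain barrier on day two might throw it out as leaky. Many human models have sealed by then, but the mouse cells take about a week, and no one knows why. What I take from this is that a protocol's timing describes the material it was developed on, and may not travel with the recipe.

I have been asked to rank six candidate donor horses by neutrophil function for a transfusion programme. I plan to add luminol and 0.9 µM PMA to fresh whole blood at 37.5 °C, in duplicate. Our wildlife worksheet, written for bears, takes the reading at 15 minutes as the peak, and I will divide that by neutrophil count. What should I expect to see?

I would be judging a new species at the moment when another one performs best. Whenever the newcomer takes longer, that snapshot catches it unfinished and undersells it. The bear worksheet is my human culture schedule, and the horses are my mouse cells, although I have no reason to think the biology is shared. I expect misleadingly small values. The ranking might also favour the quickest starter, and cost us a horse with a larger, later burst.

The actual timing is something I have to look up. Horse whole blood treated this way peaks at around 50–60 minutes, well beyond the 10–15 reported for bears, and the cause is unsettled. I will replace the single reading with one every 5 minutes for at least 90 minutes. As the timing evidence is thin for healthy horses, I will check that every curve has turned downward before ranking anyone.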